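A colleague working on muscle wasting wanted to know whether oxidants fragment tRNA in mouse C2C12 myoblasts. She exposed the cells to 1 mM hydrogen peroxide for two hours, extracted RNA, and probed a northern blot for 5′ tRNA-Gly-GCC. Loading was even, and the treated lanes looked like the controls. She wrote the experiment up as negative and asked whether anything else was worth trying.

The usual next move is arsenite, but in U2OS cells its cleavage resists the antioxidant N-acetylcysteine (NAC), whereas menadione's disappears. Abundant halves require both RNase escape from RNH1 and oxidative inactivation of RTCB ligase. Arsenite provides just the escape, and peroxide just the inactivation, which could explain her blank. Menadione provides both.

She should try 100 µM menadione for 2 hours, adjusting for myoblasts. Results elsewhere are inconsistent, so she should check against vehicle that halves appear and that 5 mM NAC prevents them. NAC can scavenge menadione itself, so she also needs a non-thiol antioxidant.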